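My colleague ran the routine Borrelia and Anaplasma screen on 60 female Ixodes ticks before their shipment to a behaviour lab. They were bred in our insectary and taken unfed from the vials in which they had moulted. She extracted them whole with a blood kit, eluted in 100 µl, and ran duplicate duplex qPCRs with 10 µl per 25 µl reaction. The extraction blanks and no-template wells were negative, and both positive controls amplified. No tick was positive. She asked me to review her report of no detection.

Establish where the ticks came from before judging the template volume. These females went from their moulting vials to extraction without attaching to a host as adults, and that makes her 10 µl a reasonable choice.

The origin matters because ticks removed from animals can yield inhibitory extracts, even when they look flat and have been through a blood kit. At large template volumes, some of those extracts lose a target altogether while others amplify normally. For such material, I would ask for 2 µl per 25 µl reaction, validated by counting spike failures for each target in 40–50 negative extracts. The problem appears to follow attachment, and unfed laboratory-bred ticks can be expected to amplify normally at 10 µl. Her batch needs neither that validation panel nor a repeat at lower volume.

I would finish the review in the usual way.

1. Confirm that the positive controls fall within their normal Cq ranges for both targets, which shows that the reagents and cycling worked.
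2. Confirm that the blanks stayed negative, and inspect the raw sample curves for anything the software missed.
3. Keep the larger volume for its sensitivity. The best possible detection probability is 1 − exp(−Nv/V), with N copies in eluate volume V and a total of v tested. Her duplicates sample 20 of the 100 µl, so a tick yielding just 20 copies has up to a 98% chance of detection. Duplicate 2 µl wells would cut that to about 55%.
4. Report that neither organism was detected in the 60 ticks, and give the volume tested and the ticks' origin.

Published experience with tick extract inhibition is mixed, so anyone unsure of their own kit can spike both targets into some extracts and compare them with a spike-only well. Nothing here calls for delaying the shipment, and I would approve her report.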